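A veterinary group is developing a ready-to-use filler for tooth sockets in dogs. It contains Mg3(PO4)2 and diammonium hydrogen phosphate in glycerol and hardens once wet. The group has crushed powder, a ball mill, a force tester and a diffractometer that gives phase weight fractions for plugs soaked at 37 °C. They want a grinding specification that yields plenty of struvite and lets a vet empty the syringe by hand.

Each diffraction result reflects two events: magnesium dissolves, and it precipitates with whatever water has displaced the glycerol. Struvite takes six waters per magnesium, whereas dittmarite takes one.

Grinding adds surface, but probably also narrows pores and hardens a skin early. Water then becomes scarce, even in a small plug. Fine powder can therefore yield dittmarite and almost no struvite, with no gain in conversion.

Flow seems to depend on packing instead. A few small grains fill gaps and release glycerol, whereas uniformly fine powder can be harder to push.

The specification follows from these two arguments. Sieve below 355 µm, dry-mill for about an hour, and confirm a median near 13 µm by laser diffraction in isopropanol. If the paste is stiff, replace a quarter of the Mg3(PO4)2 with 3–4 µm powder, separately milled in ethanol and dried. Holding salt and liquid proportions constant, choose the fewest fines that give an acceptable plateau force, since fines cost struvite.

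The mechanism is inferred from limited evidence, so check socket-sized plugs by Rietveld refinement after three and seven days.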